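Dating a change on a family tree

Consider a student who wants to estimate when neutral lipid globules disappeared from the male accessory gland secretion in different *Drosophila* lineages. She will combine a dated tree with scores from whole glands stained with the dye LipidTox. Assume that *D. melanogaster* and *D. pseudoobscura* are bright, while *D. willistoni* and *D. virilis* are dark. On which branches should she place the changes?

She cannot place any yet, because the two dark scores mean different things. *D. willistoni* has globules that LipidTox scarcely shows in whole glands but stains after puncturing. *D. virilis* shows little or no staining even when opened. Coding both as absent could lead her to date a loss that never occurred, and no tree model can repair that input.

Each dark species should therefore begin as unknown. She stains a few punctured and intact glands with a known positive handled identically, then confirms by bright-field and differential interference contrast microscopy that the opened glands retain secretion. Globules that take up LipidTox only after opening count as present.

Where opened glands remain dark, she tests others, also opened, with LysoTracker Deep Red. Although not specific for lipid, it gives the same pattern in these species and checks for failure of one dye. Retained contents that are dark with both, beside a stained control, count as having no detectable neutral lipid structures. Spilled contents, failed controls and conflicting dyes require repetition. She then reconstructs the history from the checked scores, entering unresolved species as missing data.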